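When you screen lizards for blood parasites by sequencing HepF300/HepR900 PCR products, an animal carrying both Hepatozoon and an eimeriorinid (Schellackia or Lankesterella) can give a clean trace of the eimeriorinid alone. The evidence is limited to a few Podarcis co-infections, so how often this happens is uncertain. Scoring such traces as single infections risks undercounting both Hepatozoon and co-infections.

The primers, although designed for Hepatozoon, may favor eimeriorinid DNA. Alternatively, the trace may show whichever parasite supplied more template, in which case a Hepatozoon read could also hide an eimeriorinid. Either way, identifying one parasite does not exclude the other. That costs nothing to remember, so apply it to other hosts and primers too.

One sequenced PCR is still enough to show that the parasite you read is present and to place it in a phylogeny. Likewise, clear gamonts on a smear establish hemogregarine infection.

For prevalence, extract DNA from blood and screen every animal by qPCR. In Podarcis, tail tips yield about a third fewer Hepatozoon positives than blood at equal DNA concentration. In these lizards, HepF300/HepR900 PCR misses about a quarter of the Hepatozoon infections that qPCR finds, far more than eimeriorinid reads account for.

Use melt-curve qPCR with JM4_F/JM5_R to reveal co-infections that single traces conceal, though it still misses some infections. Locate the Hepatozoon peak, near 81°C, with your own standard. Mixed infections add a peak roughly 1–2.5°C higher, which you should verify by sequencing. One workable setup uses 2 µl of 10 ng/µl DNA per 20 µl reaction, plasmid standards of 5 to 500,000 copies and a cutoff at cycle 35. Exclude mixed samples from intensity estimates, because both products fluoresce.

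Without qPCR, first try retesting eimeriorinid reads with hemogregarine-specific primers such as the HEMO pair, though how well they recover hidden Hepatozoon is not established. Run any retest alongside a blank and a known Hepatozoon positive. Score a co-infection if you get the Hepatozoon melt peak or sequence; qPCR amplification alone could come from the eimeriorinid. If you get neither and the controls work, record "not detected". A single blood extract misses some light infections even by qPCR, so test a second if those matter. If P of N animals are Hepatozoon-positive and U remain unresolved, report detected prevalence as P/N to (P+U)/N.

However clean the trace, score every eimeriorinid read as "eimeriorinid present, Hepatozoon undetermined", and retest that extract by melt-curve qPCR.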